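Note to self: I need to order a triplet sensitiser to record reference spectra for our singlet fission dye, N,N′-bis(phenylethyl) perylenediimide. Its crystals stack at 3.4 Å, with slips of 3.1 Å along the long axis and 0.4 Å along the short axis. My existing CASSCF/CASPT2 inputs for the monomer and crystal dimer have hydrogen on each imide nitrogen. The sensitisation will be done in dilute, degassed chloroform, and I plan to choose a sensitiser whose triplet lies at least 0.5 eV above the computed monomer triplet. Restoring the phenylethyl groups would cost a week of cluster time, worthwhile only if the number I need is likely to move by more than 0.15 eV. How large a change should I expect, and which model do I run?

The number I need is the lowest triplet energy of an isolated dye molecule in chloroform. The stacking distance and slips govern coupling in the crystal, and the phenylethyl groups matter there because they help set the packing. In dilute solution that influence largely disappears, so the monomer is the relevant model.

What does replacing hydrogen with phenylethyl do to that monomer? The triplet is mainly a HOMO to LUMO excitation of the perylene core, and both orbitals have nodes at the imide nitrogens. Substitution there should exert mostly a weak inductive effect, moving both levels together. Two saturated carbons separate each phenyl ring from the nitrogen, preventing useful conjugation, and the phenyl triplets lie far too high to compete. The groups are also remote from the bay positions, so I don't expect them to twist the core.

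The real sample has solvent around it, which my calculation may lack. However, this is a neutral, local excitation with little charge redistribution, so chloroform should shift it only slightly. Aggregation is more plausible for a poorly soluble perylenediimide and could distort the reference spectrum, but adding side chains to a monomer calculation would not capture it.

The CASPT2 result could itself be off by a tenth or two of an electronvolt through the active space, basis and geometry. That error would remain after the extra week, and the 0.5 eV margin should absorb it. With a triplet expected near 1.2 eV, I would be shopping at roughly 1.7 eV or above, where transfer should be comfortably downhill.

I expect restoring the phenylethyl groups to change the triplet energy by a few hundredths of an electronvolt, probably under 0.05 eV, and I am very confident it will be under 0.15 eV. I will run the existing hydrogen-capped monomer and order the sensitiser from that result. Before recording the reference, I will check that the absorption spectrum keeps its vibronic shape on dilution, to make sure I am sensitising monomers.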